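Healthy fission yeast colonies might suggest that a nuclease has failed to cut. Yet when the target lies near a dispensable chromosome end, cut cells trim back to a repeat, acquire a new end and live. Killing requires both cutting and failed rescue, and any test with a second requirement can conceal real activity.

Consider a case from spectroscopy.

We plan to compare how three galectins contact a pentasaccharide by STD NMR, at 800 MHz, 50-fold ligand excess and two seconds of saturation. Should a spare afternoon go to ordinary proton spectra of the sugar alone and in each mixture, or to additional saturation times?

Contact corresponds to cutting, and STD to killing. The second requirement is a line sharp enough to measure. A bound residue can broaden beyond detection even at this excess, probably through exchange between free and bound states. Normalisation then promotes a surviving signal to 100%, suggesting a different epitope.

Choose the ordinary spectra, since additional saturation times cannot recover vanished lines. Match buffer, field and temperature, and overlay the free sugar on each galectin's off-resonance spectrum, unfiltered. Calculate percentages only where there is no marked selective broadening. Where particular protons broaden severely only with protein, mark them as probably involved, and describe that galectin's epitope qualitatively from broadening and STD together.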